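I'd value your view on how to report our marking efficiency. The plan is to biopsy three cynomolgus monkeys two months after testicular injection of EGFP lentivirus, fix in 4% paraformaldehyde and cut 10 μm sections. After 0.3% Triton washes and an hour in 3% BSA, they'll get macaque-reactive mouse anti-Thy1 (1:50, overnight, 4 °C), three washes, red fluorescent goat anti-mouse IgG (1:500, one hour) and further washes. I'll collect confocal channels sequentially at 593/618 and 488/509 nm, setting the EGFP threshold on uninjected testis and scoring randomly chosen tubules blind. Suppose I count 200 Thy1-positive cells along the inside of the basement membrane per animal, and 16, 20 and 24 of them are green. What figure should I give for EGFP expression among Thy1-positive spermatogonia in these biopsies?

Your figure depends on red identifying the right cells and green reflecting EGFP, so I would look at what the processing does to each.

The goat secondary could stick to tissue or cross-react with monkey IgG, which BSA would not prevent. However, endogenous IgG lies mainly in vessels and interstitium and along the tubule wall, giving diffuse or linear staining rather than outlines of individual cells inside the basement membrane. Even if a fifth of your 200 cells were falsely red and none of those were green, 10% would only become 12.5%. With a validated primary, blocking and your positional criterion, I would not expect enough error to change the picture. A section without primary is an easy confirmation.

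Paraformaldehyde adds some green background, and testis contains autofluorescent lipofuscin. Your uninjected tissue, processed and imaged identically, accounts for both, and sequential acquisition limits bleed-through. Transduced Sertoli cytoplasm can wrap around a negative spermatogonium, but confocal sections should let you distinguish a green rim from green within the Thy1 outline.

Triton can extract some GPI-anchored Thy1, and fixation can dim EGFP somewhat. But fixation comes first and retains soluble EGFP, and there is no reason for Thy1 loss to favour green or non-green cells. These steps might cost you the faintest cells without materially shifting the proportion.

I would report that 10% of Thy1-positive spermatogonia expressed detectable EGFP at two months. The animals give 8%, 10% and 12%, so the mean is 10% with a standard deviation of 2 percentage points (three animals, 60 of 600 cells). Keep the wording tied to Thy1-positive spermatogonia in the sampled biopsies, since this is not a measure of functional stem cells or of the whole testis.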